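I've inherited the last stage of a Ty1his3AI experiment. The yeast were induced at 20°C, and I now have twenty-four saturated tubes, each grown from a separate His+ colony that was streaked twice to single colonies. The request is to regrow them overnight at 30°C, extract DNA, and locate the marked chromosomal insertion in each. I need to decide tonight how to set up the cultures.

The His+ fraction of an induced population can shrink as that population doubles, even though each insertion is heritable. Marked cells probably fall behind their unmarked neighbors, although the mechanism isn't settled. That is why I would harvest in mid-exponential phase, match doublings, and skip outgrowth if I were measuring mobility.

These tubes, however, came from purified His+ colonies. Selection has already happened, and essentially every cell in a tube carries the insertion I want to locate. There is no unmarked majority to overtake a rare marked population, and I am not estimating a frequency. A slow clone might give me less DNA, but its insertion will be in the same place.

So I'll follow the request as written. I'll inoculate each isolate separately into rich medium, grow it overnight at 30°C, and make ordinary genomic DNA preparations tomorrow. Saturation is fine, and any thin culture can have a few more hours. Then I'll map the junctions and report the location for each isolate.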